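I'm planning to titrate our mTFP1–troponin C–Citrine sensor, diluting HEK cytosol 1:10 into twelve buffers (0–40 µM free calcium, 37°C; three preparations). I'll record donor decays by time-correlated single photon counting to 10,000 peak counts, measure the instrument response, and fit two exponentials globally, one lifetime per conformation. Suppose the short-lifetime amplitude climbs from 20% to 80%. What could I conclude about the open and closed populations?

Your interpretation depends first on the donor having one lifetime of its own. mTFP1 decays nearly as a single exponential, so assigning two components to two conformations is reasonable. Energy transfer leaves its radiative rate unchanged, which means that pre-exponential amplitudes track molecule numbers, provided you use those rather than intensity-weighted fractions. Your photon counts should be adequate for a global fit.

Citrine does more than report, because it must also mature and remain able to absorb. A sensor with an immature, bleached or cleaved acceptor looks open whatever its conformation. That could plausibly explain much of the 20% that stays long-lived at saturation. However, all twelve samples from a preparation share that fraction, so it would compress the range without creating a calcium-dependent rise.

The buffers also have side effects. Calcium binding to EGTA releases protons, which can reduce Citrine's absorption, and magnesium can bind troponin C and raise the baseline. With pH adjusted at 37 °C and free magnesium constant, neither should approach a sixty-point change. Citrine is relatively tolerant of chloride, and acidification would actually oppose your trend.

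Finally, the cytosol brings autofluorescence and scatter, and the cuvette may adsorb some sensor. These should be small and similar across the series, while losing sensor to the walls does not itself alter the decay of what remains. With a donor filter that excludes Citrine, none should dominate.

If the residuals are flat, you can conclude that calcium shifts the sensor from mostly open to mostly closed, with the high-FRET population rising from about 20% to about 80% of emitting donors. The normalised amplitude curve will give you an apparent calcium affinity. Treat the endpoints as approximate, since the remaining long-lived fraction need not be functional sensor that stays open.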